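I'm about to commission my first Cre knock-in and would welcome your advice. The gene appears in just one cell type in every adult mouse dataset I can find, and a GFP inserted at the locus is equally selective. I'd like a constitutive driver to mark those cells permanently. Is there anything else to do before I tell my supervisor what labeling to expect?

Yes, look up the gene at every separate stage from oocyte through cleavage, blastocyst, implantation and early post-implantation development. Adult GFP reveals only recent expression, but Cre marks all descendants of any cell it recombines. BCMA illustrates the risk: although specific to antibody-secreting cells in adults, it is transiently transcribed at the 4- to 8-cell stages, and constitutive BCMA-Cre labels the entire body. If your gene appears early, consider adult-induced CreERT2 with uninduced controls. Transcripts alone don't prove recombination, so either way, check your first reporter litter against Cre-negative siblings.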